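ChIP-seq is meant to list the DNA sites that a protein binds. Yet an inducer dose that reveals a regulator's sites in one bacterial strain can miss them in another, probably because less of the regulator is activated there. Stronger induction recovers many.

Similarly, the yeast complex CORVET links membranes, but looks idle on artificial ones formulated for its relative HOPS, because it needs far more of one signalling lipid. Both tests turn a difference of degree into apparent absence.

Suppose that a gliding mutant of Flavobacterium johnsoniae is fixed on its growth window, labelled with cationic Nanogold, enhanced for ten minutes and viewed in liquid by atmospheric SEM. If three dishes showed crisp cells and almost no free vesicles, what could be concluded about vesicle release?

The cases match in logic, though not in mechanism.

| Test | Sufficient for | Misses |
|---|---|---|
| Low induction | One strain | Another's sites |
| Customary lipids | HOPS | CORVET activity |
| Enhanced gold | Cells | Vesicles |

Very little could be concluded. Vesicles probably gather too little metal to stand out, so an active shedder could be called a nonproducer.

Counting them requires a membrane counterstain, where the parallels needed larger doses. Follow the gold with 2% osmium tetroxide plus 1.5% ferricyanide (20 minutes), 1% thiocarbohydrazide (20 minutes), 2% osmium (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (two minutes), using a hood and washing between steps. Accept a low count only if purified vesicles show up under that treatment.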